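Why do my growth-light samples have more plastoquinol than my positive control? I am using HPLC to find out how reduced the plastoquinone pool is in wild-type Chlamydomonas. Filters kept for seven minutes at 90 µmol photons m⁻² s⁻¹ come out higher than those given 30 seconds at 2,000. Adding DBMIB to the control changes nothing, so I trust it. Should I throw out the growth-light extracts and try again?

Keep them, because this can be real behavior in Chlamydomonas. Your control fills the pool that photosystem II can reach quickly, and DBMIB supports only that conclusion. Given several minutes, plastoquinol probably trades places with stored plastoquinone, allowing more of the cell's supply to become reduced. Reaching about two-thirds of the total is plausible even when the control reaches only half.

Change what you report. Fully reduce part of each extract with 5 mM NaBH₄, then calculate F as the original plastoquinol signal over the fully reduced signal. Lead with F for the samples, the bright control (F_red) and a ten-minute far-red control (F_ox), stating the spectrum, intensity and duration for each.

You can also give 100 × (F − F_ox)/(F_red − F_ox), with uncertainty from both controls. Leave it above 100% where it falls there, and describe it as an index, since it does not literally measure thylakoid reduction.

The storage explanation remains an inference. A time course with total plastoquinone per cell will help separate gradual recruitment from new synthesis.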